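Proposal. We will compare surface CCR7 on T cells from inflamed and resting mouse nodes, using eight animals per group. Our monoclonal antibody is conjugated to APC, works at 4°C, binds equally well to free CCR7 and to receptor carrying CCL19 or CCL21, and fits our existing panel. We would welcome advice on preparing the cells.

Review. A single-site measurement across chemically different tissues made me pause, because anything covering that site makes its owner seem rarer. A protein's lipid anchor can escape a detergent test in this way, probably through burial in aggregates.

With clone 4B12, bound CCL19 can make surface CCR7 appear lost. Labs disagree about this, so I would ask 4B12 users to check acid-washed against mock-washed aliquots. The error, however, requires ligand to interfere with antibody binding, and yours is indifferent to both ligands.

Ordinary direct staining is therefore appropriate. Keep the suspensions cold, include viability and fluorescence-minus-one controls, and compare background-subtracted medians within matched subsets.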